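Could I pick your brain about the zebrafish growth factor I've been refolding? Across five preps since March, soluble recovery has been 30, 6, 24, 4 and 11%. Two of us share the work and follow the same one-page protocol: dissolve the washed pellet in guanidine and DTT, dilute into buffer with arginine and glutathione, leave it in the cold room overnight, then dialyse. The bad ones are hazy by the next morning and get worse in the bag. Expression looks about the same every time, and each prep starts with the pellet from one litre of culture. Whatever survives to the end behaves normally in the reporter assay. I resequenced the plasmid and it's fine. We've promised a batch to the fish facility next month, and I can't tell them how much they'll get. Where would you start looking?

I'd start with the protein concentration at dilution. A litre of culture gives a variable amount of inclusion bodies even when expression looks similar, and aggregation rises steeply with concentration. Measure the solubilised, clarified stock and dilute to a fixed 0.05 to 0.1 mg/mL.

Next comes mixing, since the haze appears before dialysis. Check the five yields against who did each prep, then watch each other. Add the stock dropwise into cold, briskly stirred buffer. The third suspect is redox drift from DTT carryover or old glutathione, so fix the stock volume, keep final DTT below about 0.2 mM, add glutathione fresh and check the pH cold.

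Also compare how you each add the arginine. The free base, unlike the hydrochloride, can take the buffer to pH 10 or above unless you readjust it. That may help some proteins stay soluble, so if your habits differ, test untitrated and titrated portions before standardising.

To separate the other causes, have both of you refold one stock at 0.05, 0.15 and 0.5 mg/mL in the same fresh buffer, then spin and compare recovery next morning. A concentration trend or a gap between you gives the answer. If everything works, suspect the old reagents or pellet washing. Always spin before dialysis, as aggregates can seed further losses.

For the facility, pool several pellets, pilot a small portion through dialysis and quote from that. Until then, budget on 4% and bank the material early.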